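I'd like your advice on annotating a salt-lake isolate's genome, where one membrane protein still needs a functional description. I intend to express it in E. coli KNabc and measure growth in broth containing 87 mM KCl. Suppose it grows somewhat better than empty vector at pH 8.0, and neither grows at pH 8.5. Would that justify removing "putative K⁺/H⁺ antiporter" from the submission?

No, a real antiporter can give exactly that pattern. Your KCl lets negatives grow at pH 8.0, and pH 8.5 can stop true positives.

Repeat at pH 8.0 in buffered broth with no added KCl or NaCl. At 24 hours, an RDD positive control should have grown, while empty vector and the sodium-only antiporter NhaD should not. If your gene fails, retain "putative", since K⁺-only, low-affinity or weakly expressed antiporters might be missed. If it rescues, confirm transport in everted vesicles with sodium-free KCl, then assign the function.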